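How much can you tell about a molecule from how fast it travels? A protein built of six subunits can pass through a sizing column at the pace expected of four, because shape and falling apart affect its progress too. It may even seem to confirm a published structure.

Likewise, loose plasmid DNA can keep pace with lipid delivery particles in an electric field, producing one peak and the impression that all the DNA is packaged. Each measurement gives unlike things the same reading.

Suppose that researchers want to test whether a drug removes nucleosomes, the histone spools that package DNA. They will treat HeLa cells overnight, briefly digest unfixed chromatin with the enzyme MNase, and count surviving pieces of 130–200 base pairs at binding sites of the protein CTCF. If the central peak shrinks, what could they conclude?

Length is as ambiguous here as speed was. Sites holding CTCF can leave pieces of about 122–137 base pairs, close to a nucleosome's 147. A drug that dislodged CTCF might thus be credited with removing nucleosomes.

Laboratories have obtained conflicting results, so the team should first chart length against position in untreated cells. They should map neighbouring nucleosomes with longer pieces, around 162–188 base pairs, skip 138–161, and count 122–137 separately. Those short pieces might also come from fragile nucleosomes. Deciding what left requires antibody capture, or ChIP: for CTCF with and without drug, and for histone H3 after gentle and stronger digestion.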